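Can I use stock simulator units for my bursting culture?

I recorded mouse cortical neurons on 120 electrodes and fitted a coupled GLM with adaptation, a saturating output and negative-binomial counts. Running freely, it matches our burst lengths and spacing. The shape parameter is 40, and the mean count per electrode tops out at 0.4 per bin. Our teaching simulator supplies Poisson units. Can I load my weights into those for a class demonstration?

Divide your highest mean count by the shape parameter: λ/r = 0.4/40 = 0.01. That ratio says you can go ahead with the stock units.

Negative-binomial variance is λ(1 + λ/r), so yours exceeds Poisson variance by at most 1%. The chance of an empty bin at the peak is about 67% under either distribution. Your network will hardly feel the change.

The swap becomes risky when burst means approach or exceed r. The negative binomial then produces many extra zeros, and runs of them appear to knock a saturated, self-exciting network out of its active state. Keeping the weights while removing those zeros can leave bursts frequent but too long. Your means stay a hundredfold below r, so there are almost no extra zeros to lose.

Load the weights and biases unchanged, and keep the same bin width, output function and adaptation. You need neither a custom sampler nor a new fit. As with any port, let it run freely once and confirm that burst lengths, sizes, spacing and electrode order still match.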